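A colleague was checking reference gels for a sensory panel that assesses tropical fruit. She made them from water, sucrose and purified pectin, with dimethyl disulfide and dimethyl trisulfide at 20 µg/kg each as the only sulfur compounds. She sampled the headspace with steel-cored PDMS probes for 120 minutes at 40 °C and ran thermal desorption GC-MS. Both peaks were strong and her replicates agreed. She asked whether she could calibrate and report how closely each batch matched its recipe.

She can go ahead with her probes. They become a concern when a sample contains methanethiol, which steel-cored devices can miss whatever their coating, while possibly giving inflated polysulfide peaks. Thiol oxidation on steel is the suspected, unconfirmed explanation. Such samples call for a thin film and a glass-jacketed stir bar sharing the headspace.

Her gels, however, contain only the two sulfides she added. There is no thiol to lose or convert. A PDMS probe for 120 minutes is adequate here and is often more repeatable than the paired devices. She should finish in the ordinary way.

1. She should condition the probes as their supplier directs and run an undosed gel to check for background and carryover.
2. She should prepare standards in that blank gel, bracketing 20 µg/kg.
3. For every standard and sample, she should seal 3 g with internal standard in a 20 mL vial, fix the probe at the same headspace depth, and keep her 120 minutes at 40 °C.
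4. She should use her existing desorption and GC settings throughout, since they already give good peaks.
5. She should plot the response relative to the internal standard against concentration and read each batch from that line.
6. She should estimate the detection limit as 3σ/S and the quantitation limit as 10σ/S, where S is the slope and σ is the standard deviation of the lowest standard's response.

Experience with these samplers differs among laboratories, so she should confirm recovery with an independently spiked gel, as she would for any assay. If that agrees with its nominal value and the blank is clean, she can report each batch's mean and spread against the recipe. The strong trisulfide peak can be read as the trisulfide she put in.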